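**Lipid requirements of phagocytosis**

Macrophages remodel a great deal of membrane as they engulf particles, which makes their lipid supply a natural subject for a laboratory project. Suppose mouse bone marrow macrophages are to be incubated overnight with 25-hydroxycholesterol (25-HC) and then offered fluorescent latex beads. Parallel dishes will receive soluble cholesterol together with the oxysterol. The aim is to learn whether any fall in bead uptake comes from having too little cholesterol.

The customary approach takes restored uptake as proof of a cholesterol shortage, but this assumes that 25-HC still represses SREBP-2 once the supplement is present. An end product can lift the very block it is meant to bypass. In activated human CD4+ T cells, soluble cholesterol supplied with 25-HC restores SREBP-2 target transcripts. For macrophages, assume neither continued repression nor recovery.

Build the measurement into the experiment. Divide cells from each mouse among vehicle, 25-HC, cholesterol and both, and harvest RNA from matched dishes when the beads are added. Quantify Ldlr, Hmgcs1, Fdft1 and Dhcr7 by qPCR against 18S, relative to vehicle. The dish with both sterols is the informative one, since it shows whether the block survives the rescue.

Report likely bypass only when uptake returns while these transcripts remain low. Where they rise with uptake, keep upstream intermediates among the candidates, and run two further comparisons before claiming a shortage: 25-HC with and without the cholesterol-free carrier, and a statin with and without cholesterol.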